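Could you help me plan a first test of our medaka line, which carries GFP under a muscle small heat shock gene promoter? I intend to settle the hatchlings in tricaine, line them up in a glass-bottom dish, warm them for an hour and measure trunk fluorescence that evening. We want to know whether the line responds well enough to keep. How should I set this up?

Warm the hatchlings awake, and anesthetize them only for pictures. In zebrafish embryos, routine tricaine during mild heating abolishes hspb11:GFP induction, so your plan risks discarding a good line. Whether medaka behave likewise needs checking if you want them still during warming. Run heated and unheated groups, each with and without buffered tricaine, using 20–30 per group. Wash all four afterward, image them identically, and compare heated with unheated within each anesthetic condition. Equal induction clears tricaine for use, while induction only without it reveals masking. Judge the line on the fish heated awake.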